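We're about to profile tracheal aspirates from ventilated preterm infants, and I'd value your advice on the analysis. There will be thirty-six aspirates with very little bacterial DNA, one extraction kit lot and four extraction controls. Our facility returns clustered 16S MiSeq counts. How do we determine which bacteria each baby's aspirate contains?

Make each aspirate's strongest contaminant the bar its other taxa must clear. Absence from four controls proves little, because lesser contaminants flicker in and out between PCRs.

To see whether this is usable, aliquot a blank extract into five reactions before amplifying, and confirm that they share a dominant contaminant. Then strip out clusters under 50 reads and combine the top five contaminants from each control into one list. The highest listed count in an aspirate is its bar.

Accept whatever exceeds it. Taxa at 20–100% of it are likely only when all blanks are free of them. Discard those beneath, expecting to lose some real taxa under about ten copies per PCR.

Tune the 20% to where sporadic taxa surge in your blanks, measured against each replicate's leading contaminant, and verify it with a diluted, staggered mock community.

When blanks or aspirates provide no bar, measure 16S load. If it is low (irreproducible taxa dominate below roughly 1,000–10,000 copies per sample), amplify replicates and report only taxa that repeat and that controls don't explain.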